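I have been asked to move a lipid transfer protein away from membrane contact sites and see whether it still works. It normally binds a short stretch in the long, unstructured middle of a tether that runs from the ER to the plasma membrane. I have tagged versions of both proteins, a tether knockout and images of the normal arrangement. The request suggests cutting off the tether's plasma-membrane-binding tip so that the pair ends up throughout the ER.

That cut would leave a long disordered chain with a loose end. Yeast Ist2 responds badly to this: it mislocalizes and seems to aggregate, even under its own promoter, while a replacement anchor rescues it. If my tether does likewise, I could mistake loss of usable protein for an effect of location. I cannot count on dim clones to get around it.

The precedent is a single tether, the aggregation is judged by microscopy, and other labs report mixed outcomes. I will make the truncation as a comparison and look for myself.

1. If we want to know what the native tip contributes, I will exchange it for a prenylation anchor. That keeps the bridge, so it cannot relocate the partner.

2. For relocation, I will put just the binding stretch on the cytosolic face of a dependable ER protein. In Ist2, that would be residues 704–761. Such a graft is unproven, so I want several candidates.

3. I will hold the stretch away from the ER surface. Roughly 23–40 spacer residues is a starting point borrowed from Ist2, where too short a linker harms both distribution and transport.

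4. I will image everything in the knockout, since an endogenous copy might dimerize with a faulty construct and disguise it. The intact tether and organelle markers go alongside. I want a nuclear ring for general ER, whereas edge patches overlapping a contact marker, such as a tricalbin, mean tethering. Recurring faintness or stray spots will send me back to the design.

5. I will score recruitment separately against a binding-site mutant. A well-placed carrier may still bind poorly, and some partner may normally be cytosolic.

6. Finally, I will measure function with a lipid reporter and a rescue assay. For Ist2, those would be a phosphatidylserine probe and growth of ist2Δ psd1Δ cells without ethanolamine.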